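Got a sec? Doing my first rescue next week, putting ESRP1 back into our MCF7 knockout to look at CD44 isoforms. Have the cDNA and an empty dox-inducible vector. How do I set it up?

Clone ESRP1 into the vector, make a stable pool in your knockout, and compare CD44 with and without dox. Allow three to four weeks, or run a transient pilot next week if the construct is ready. Include a Kozak sequence, sequence the insert and check that the vector supplies rtTA. If your cells still express Cas9 and the guide, silently mutate the PAM or seed in the cDNA.

Assuming it's lentiviral, transduce at an MOI around 0.3 and select at a dose set by a kill curve, typically 1 to 2 µg/mL for puromycin. Use tetracycline-free serum. Try 0, 10, 30, 100, 300 and 1,000 ng/mL dox for 48 hours, and pick the dose closest to parental ESRP1 on a western.

Then run parental, empty-vector knockout and rescue cells, each with and without dox, in three independent experiments. Refresh dox every 48 hours and collect RNA and protein at 72.

Use qPCR for CD44s and a couple of variant junctions, normalized to total CD44, since PCR across the whole variable region favors the short form. Rescue should raise CD44v and lower CD44s. If it's partial, extend to five to seven days and stain for ESRP1 to see whether only some cells express it.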